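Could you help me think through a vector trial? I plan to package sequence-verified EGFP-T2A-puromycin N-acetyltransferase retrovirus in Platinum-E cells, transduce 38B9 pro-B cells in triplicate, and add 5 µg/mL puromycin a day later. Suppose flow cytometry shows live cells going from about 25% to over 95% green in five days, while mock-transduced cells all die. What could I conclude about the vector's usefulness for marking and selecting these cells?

A 38B9 cell is a rapidly dividing mouse cell, so it offers ecotropic virus both the receptor needed for entry and the mitosis needed for integration. Over the first day, an infected cell integrates the provirus and begins making EGFP and the resistance enzyme from one transcript. When puromycin arrives, a cell with enough enzyme acetylates the drug and keeps growing, while an uninfected neighbour releases truncated proteins and dies over the next few days. A cell that integrated late might die before it is protected, but that would reduce yield without undermining the enrichment.

At the T2A sequence, some ribosomes will fail to skip and will produce a joined protein. To matter here, that product would have to be both predominant and badly impaired. T2A usually separates efficiently, and both EGFP and the acetyltransferase tolerate fusion. Moreover, cells that are green and alive at a dose that kills every mock cell evidently have enough of both activities, whatever the proportion joined.

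An early cell could also look green from protein carried over in the supernatant, slightly inflating the starting 25%. Five days of division and degradation would remove that signal, and borrowed protein would not sustain resistance. The live cells measured at the end are therefore expressing the cassette themselves.

The result would show that the vector works for both marking and selecting 38B9 cells: 5 µg/mL puromycin, started a day after transduction, enriches a minority population to over 95% green within five days, and fluorescence tracks resistance well. It would not measure T2A efficiency or establish long-term expression without drug, but neither is needed for that conclusion.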